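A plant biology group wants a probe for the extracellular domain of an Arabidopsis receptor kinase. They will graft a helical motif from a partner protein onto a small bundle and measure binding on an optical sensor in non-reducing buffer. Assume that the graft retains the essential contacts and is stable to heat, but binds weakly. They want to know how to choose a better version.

**1. Which variants should they make?**

They should make several with one disulfide each, distributed over the bundle at bonding distance and sparing the contacts. One should be a scaffold-only pair connecting the far ends of the motif-bearing helices.

**2. Why not confine the pairs to the motif, given that the scaffold is stable?**

Doing so may exclude the best binder. A distant disulfide can strengthen apparent binding more than tenfold and outperform adjacent pairs, even when the parent melts at about 70°C. This has been shown for one far-end pair in a designed three-helix bundle. Whether the plant probe behaves likewise must be measured, and no position can be presumed neutral.

**3. How should they pick the final probe?**

They should purify each monomer, verify it on a non-reducing gel and compare it with the parent over a concentration series, using the natural partner as positive control. Melting temperature cannot substitute for this. They should then confirm the leader in solution, rerank there if its gain disappears, and adopt the tightest binder.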